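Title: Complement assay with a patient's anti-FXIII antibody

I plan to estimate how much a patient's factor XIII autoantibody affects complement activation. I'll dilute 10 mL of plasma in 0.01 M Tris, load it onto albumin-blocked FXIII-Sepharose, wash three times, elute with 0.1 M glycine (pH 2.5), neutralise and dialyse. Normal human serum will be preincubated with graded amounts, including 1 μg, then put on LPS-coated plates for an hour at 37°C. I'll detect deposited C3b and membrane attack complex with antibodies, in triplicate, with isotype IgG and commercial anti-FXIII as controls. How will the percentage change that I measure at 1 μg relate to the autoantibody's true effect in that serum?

Let's start with what comes off the column. We get the autoantibody, and possibly some passengers, since low-salt loading encourages nonspecific binding and immobilised immune complexes can collect complement. Could C3 or an inhibitor such as factor H produce an effect that we then credit to the antibody?

We can put rough numbers on that. Each microlitre of normal serum already supplies about 1 μg of C3 and 0.3 to 0.5 μg of factor H. An LPS assay of the alternative pathway typically uses around 5 to 10 μL per well, so we have roughly 5 to 10 μg of C3 and 2 to 5 μg of factor H. If a full tenth of our 1 μg were one of those proteins, we would add only about 1 to 2% to the C3 or 2 to 5% to the factor H. Acid-exposed C3 is also unlikely to be fully functional. To create a substantial effect, a regulator would have to make up much of the eluate, or the serum would have to be far more dilute. Neither is the likeliest case after affinity capture and three washes.

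Next we consider the acid. It could inactivate some antibody, or form aggregates that consume complement during preincubation. However, IgG generally tolerates brief glycine elution with prompt neutralisation, and dialysis removes the buffer. A small aggregated fraction of 1 μg is unlikely to compete much with an LPS-coated surface.

So we expect the percentage change at 1 μg to approximate the autoantibody's true effect at that concentration in that serum, with contamination contributing perhaps a few percentage points. We should subtract background, compare with the same mass of isotype IgG, and keep deposition below saturation. A gel of the eluate would confirm that it is mostly immunoglobulin, and a graded response in both C3b and membrane attack complex would support the reading.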